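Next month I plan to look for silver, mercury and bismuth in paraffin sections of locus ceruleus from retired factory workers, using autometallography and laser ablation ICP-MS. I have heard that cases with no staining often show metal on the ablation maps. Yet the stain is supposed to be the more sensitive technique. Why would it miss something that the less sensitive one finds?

The disagreement is real. I should expect about half or more of my unstained cases to map one of these metals, usually silver, and some stained cases may map none.

The cause is less settled. It might be chemical form, since the stain develops only certain inorganic deposits and ablation measures an element in any form. Cases that only stain might have deposits too slight for the laser. Sampling, resolution and scoring could also account for it. Neurons differ, the two sides differ, and thinly spread metal might map without giving any neuron enough grains to count.

Whichever is right, choosing cases by one result would lose positives from the other. Even agreement won't identify the grains, because a map showing only silver could conceal mercury below its limit. Before calling any grains silver, I'll strip silver from a neighboring section with potassium cyanide, under our cyanide safety rules, and see whether the staining disappears.

I'll stain and map every worker, comparing the same side on adjacent sections.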